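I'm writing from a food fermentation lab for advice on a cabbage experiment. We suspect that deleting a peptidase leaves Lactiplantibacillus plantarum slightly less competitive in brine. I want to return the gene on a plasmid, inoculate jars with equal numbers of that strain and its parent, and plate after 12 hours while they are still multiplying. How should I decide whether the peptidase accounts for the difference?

Keep sampling the jars after growth has stopped. For subtle Pseudomonas syringae effector mutants competing in bean leaves, plasmid rescue shows up later than the defect, so early counts miss constructs that work. That timing is not established for brine, but extra platings are cheap enough to allow for it. Let your own growth curve set the schedule.

1. Express the peptidase from its native promoter and ribosome-binding site.
2. Mix the complemented mutant 1:1 with the parent in three jars. Do the same with an empty-vector mutant in three more, and plate all starting mixtures.
3. Sample at 12 hours, when counts flatten, and well into the plateau, before viability falls.
4. Divide each mutant-to-parent ratio by its starting value, then repeat with a new batch.

A harvest where both indices approach 1 cannot answer your question. Should both remain low throughout, measure the construct's burden and move to single-copy complementation.

Make your call from the plateau sample, attributing the difference to the peptidase when the complemented index is significantly greater than the empty-vector one.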